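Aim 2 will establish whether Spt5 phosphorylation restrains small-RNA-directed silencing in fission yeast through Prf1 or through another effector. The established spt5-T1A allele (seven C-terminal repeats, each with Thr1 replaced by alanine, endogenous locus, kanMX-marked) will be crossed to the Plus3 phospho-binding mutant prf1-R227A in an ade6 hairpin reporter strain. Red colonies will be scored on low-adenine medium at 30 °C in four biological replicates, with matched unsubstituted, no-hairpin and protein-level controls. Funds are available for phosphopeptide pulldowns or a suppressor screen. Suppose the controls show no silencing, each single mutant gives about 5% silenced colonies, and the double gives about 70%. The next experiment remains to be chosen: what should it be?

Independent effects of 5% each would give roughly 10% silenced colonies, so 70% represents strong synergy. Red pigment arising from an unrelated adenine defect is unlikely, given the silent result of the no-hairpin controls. But how many changes does the double mutant really carry? Native Spt5 has about eighteen repeats and this allele has seven, so the strain is a triple mutant, altered in Thr1, Plus3 and array length. The matched control shows that shortening causes no silencing by itself. It cannot show that shortening is harmless once both other functions are impaired. A full array might buffer that combined defect, so two mutations in one pathway could look strongly synergistic only on the short scaffold. These data cannot say whether that is happening, and a search for another effector risks chasing a product of the truncation.

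The next experiment will therefore be to synthesise a native-length array with T1A in every repeat, place it at the endogenous locus, and repeat the cross to prf1-R227A. Substituted and unsubstituted arrays of both lengths will be scored together with each prf1 allele. A full-length double mutant near 5% would support a shared pathway through Prf1, whereas persistent synergy would make another effector more plausible. The funds should wait for that result.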